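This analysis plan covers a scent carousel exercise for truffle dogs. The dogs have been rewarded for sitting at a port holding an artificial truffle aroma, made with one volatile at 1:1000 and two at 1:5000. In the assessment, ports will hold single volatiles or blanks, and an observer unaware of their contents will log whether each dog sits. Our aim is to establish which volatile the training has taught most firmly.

A sit is logged whenever recognition passes the dog's threshold, however narrowly. Concentrated samples can therefore earn identical records for firmly and barely learnt volatiles.

Alongside the training levels, we will present every volatile at 1:50,000, a tenth of the lowest, and base our ranking on the proportions sitting there. Other dogs must first show that each volatile is learnable and distinguishable at that strength. The margin is borrowed from sparse insect work, so a preliminary session will check it. Uniform sitting will prompt further dilution, while no sitting will prompt an intermediate level.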